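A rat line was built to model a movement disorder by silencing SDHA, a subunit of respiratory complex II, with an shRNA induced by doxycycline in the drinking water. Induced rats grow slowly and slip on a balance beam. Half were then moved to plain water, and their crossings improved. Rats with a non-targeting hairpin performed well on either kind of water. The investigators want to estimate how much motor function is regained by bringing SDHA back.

Begin with what determines a rat's score. Let L be its fractional protein loss, and let D equal 1 on doxycycline and 0 off it. A simple model is:

Score = H − aL − bD − cLD.

Here H is healthy performance, a is the cost of deficiency, and b is the drug's cost to any rat. The term c allows extra harm to deficient rats, because doxycycline inhibits mitochondrial translation.

Withdrawal reduces the loss from L₀ to L₁ and sets D to zero, giving:

Gain = a(L₀ − L₁) + b + cL₀.

Control rats have no protein loss, so they gain only b. Subtracting leaves the genotype × withdrawal interaction, a(L₀ − L₁) + cL₀. This can be positive even if no protein returns.

Now hold D at 1 and restore the protein separately:

Gain = (a + c)(L₀ − L₁).

This gain requires protein to return, although its size applies to rats on the drug. The design follows from that result.

1. Recode SDHA cDNA to escape the hairpin, and package it in an AAV that reaches the affected cells.
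2. Pilot doses to approach normal expression without overloading the heart.
3. Randomize impaired rats, balanced by score, to this vector or empty vector on unchanged doxycycline. Their difference is the primary estimate.
4. Add withdrawn rats, uninduced transgenics, drug-treated rats without knockdown, and healthy vector recipients.
5. Track weight and crossings for about twelve weeks. Sample nervous tissue, heart and muscle for SDHA initially, early in recovery and finally, adding complex II activity and neuron counts.

A vector benefit supports rescue by SDHA. Improvement confined to withdrawal, especially before protein rises, suggests that c is positive, but first exclude poor delivery, overexpression toxicity and earlier neuron loss.

Support for a positive c is limited, and laboratories disagree. Check it by giving doxycycline to rats made deficient by another route.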